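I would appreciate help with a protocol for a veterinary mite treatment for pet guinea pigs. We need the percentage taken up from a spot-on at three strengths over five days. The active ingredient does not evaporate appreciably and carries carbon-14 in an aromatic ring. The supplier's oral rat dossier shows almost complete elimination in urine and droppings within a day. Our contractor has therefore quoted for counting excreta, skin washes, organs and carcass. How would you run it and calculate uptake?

Have the contractor add expired-air collection for all five days and all strengths, including the weakest. Carbon that is absorbed and then breathed out would be missing from the quoted samples, making uptake look too low. A nonvolatile compound can still be metabolized to CO₂, and a ring label that stays out of rat breath may not do so in another animal.

In mice, a small skin dose can lose something like a quarter of its absorbed label this way, more than oral dosing would suggest. The evidence is narrow and the cause uncertain, so guinea pigs need their own measurement.

1. Check radiochemical purity, apply the spot-on, and cover the site so that it cannot be licked.
2. Put each animal in its own sealed, ventilated glass metabolism chamber that separates urine from droppings.
3. Route the outgoing air through two bottles of isopropanol to catch organic vapours, followed by two of 1 N sodium hydroxide to catch CO₂. Keep all four on ice.
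4. Fit fresh bottles at 4, 8, 12 and 24 hours, then every day. Assay them separately, and change them sooner if label breaks through to the second of a pair.
5. At termination, total the label in urine, cage rinse, droppings, gut contents, organs, remaining carcass, CO₂ and exhaled vapours. Divide by the applied label and multiply by 100. Show washed application-site skin separately as potentially absorbable.
6. Aim to recover 90–110%, but judge any deficit against uptake. A missing 8% matters greatly if only 15% was absorbed.
7. Run a dosed chamber with no animal to test for evaporation. Verify CO₂ by precipitating it as barium carbonate, and check whether labelled impurities could account for the amount trapped.

Later studies can omit the bottles only if a full-length run under matching conditions shows negligible exhalation. If any animals have already been run without them, treat their uptake as a minimum unless recovery was essentially complete, and do not fill the gap by assuming it was CO₂.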